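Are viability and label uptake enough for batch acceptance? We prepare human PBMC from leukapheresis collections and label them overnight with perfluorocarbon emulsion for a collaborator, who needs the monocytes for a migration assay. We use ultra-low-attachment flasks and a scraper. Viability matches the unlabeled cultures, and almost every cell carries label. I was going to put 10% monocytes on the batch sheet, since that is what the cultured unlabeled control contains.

The measured CD11b+CD14+ fraction can fall roughly tenfold or more during this labeling while viability and uptake look excellent, even in scraped low-attachment flasks. Your sheet could therefore greatly overstate it.

Plan supplies around 5–12% of the control frequency, which means 0.5–1.2% monocytes. Then make monocyte recovery a separate acceptance test: stain each labeled batch beside its control, and report the measured percentages and absolute yields. The planning range rests on little evidence, so revise it once you have paired counts from several donors.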